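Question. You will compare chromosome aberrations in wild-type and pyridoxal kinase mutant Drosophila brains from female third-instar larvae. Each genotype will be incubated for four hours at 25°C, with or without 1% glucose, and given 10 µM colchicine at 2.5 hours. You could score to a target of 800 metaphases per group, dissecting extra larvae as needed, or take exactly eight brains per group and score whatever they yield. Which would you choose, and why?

Model answer. Fixing the input assumes that one processing step turns tissue into scorable cells equally well in every group. That can fail when the variables under test also affect the response to processing. Equal starting material then gives unequal amounts of evidence.

The step here is colchicine arrest. Wild-type brains lose their spindles, as do mutants without added sugar, but in glucose-treated mutants roughly 40% of mitotic cells retain them and some proceed to anaphase. Eight brains may therefore supply too few metaphases in the group of greatest interest. The counts would remain usable, but would be less precise.

Choose the target of 800 metaphases, drawn from at least eight brains, and improve the arrest as well. Include 1.7 mM tyrosine (0.31 mg/mL) in all four groups for the full four hours, dissolving it in warm saline and cooling before adding serum. This approximately halves the resistance and has no detectable effect on breakage. Pyridoxal phosphate at 1 mM helps arrest about as much, but it prevents breaks, so it belongs only in a rescue control. Finally, stain parallel brains for tubulin, expecting nearly a fifth of mitotic cells in the glucose-treated mutants to have spindles even with tyrosine.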